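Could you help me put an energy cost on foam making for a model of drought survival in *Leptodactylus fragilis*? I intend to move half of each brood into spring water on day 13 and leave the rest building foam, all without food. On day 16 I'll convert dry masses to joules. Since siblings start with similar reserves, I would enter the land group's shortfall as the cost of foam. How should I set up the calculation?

First establish whether both groups run on yolk alone, because your subtraction depends on it. Larvae moved at about this age have brown-filled guts, signs of feces and no visible yolk within two days in apparently clean water, while smaller siblings on land remain packed with yolk. Faster yolk use probably supports the extra growth. They probably swallow something too, and if it nourishes them, your model would count outside energy as a cost of foam.

Photograph both groups from below at transfer and at several matched ages within 48 hours, scoring yolk and other contents separately. At each age, take dry masses of yolk and remaining tissue separately. Build the budget only from samples preceding any non-yolk contents.

Even that budget compares whole environments, since crowding and waste differ along with foam making, so label the parameter as a land-versus-water difference. If unexplained contents are present throughout your aquatic samples, leave that parameter out, report the size gap, and name yolk use and incidental feeding as possible contributors.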